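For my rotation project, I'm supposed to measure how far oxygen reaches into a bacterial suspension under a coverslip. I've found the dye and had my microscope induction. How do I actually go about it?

Make a thin chamber with one edge open to air, and image inwards from that edge. Assuming your dye is a soluble ruthenium complex, it will brighten where oxygen runs out.

1. Mount a glass coverslip on a slide with two strips of double-sided tape, giving a gap of about 100 µm.
2. Resuspend growing cells at an OD600 of about 1 in minimal medium with a carbon source and roughly 50 µM dye.
3. Fill without bubbles and seal all but one edge with VALAP or grease.
4. Use a 4x objective, excitation near 450 nm and emission near 610 nm. Take dye and bright-field images every minute until the profile settles, often within 30 minutes, tiling if needed.
5. In matching chambers, image aerated dye solution (Iair) and dye with 10 mg/mL fresh sodium sulfite (I0). Subtract dye-free blanks from everything.
6. Calculate percent air saturation as 100 × (I0/I − 1)/(I0/Iair − 1). Report the distance from the meniscus to a stated threshold, such as 5%, for three independent cultures.

Expect hundreds of micrometres to a few millimetres. If there is no bright plateau, concentrate the cells. If the plateau differs from your sulfite standard and the cells there are still suspended, rescale both standards to match it, since cells scatter light.

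In dense suspensions, anoxic cells can stop swimming and settle, dimming the dye from below and mimicking oxygen. If bright-field shows such a layer, mask it in each frame, label it inferred anoxic, and convert only where cells still swim.

Set the exposure on the sulfite chamber first, as it should be brightest, and keep it fixed.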